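A cytometrist naturally assumes that anything in blood bearing CD45 is a white cell, and discards it when counting circulating tumor cells. Yet some tumor cells bear CD45 too, probably acquired from white-cell vesicles, and so vanish from the count. Whenever a marker is treated as exclusive, its other bearers receive the wrong name.

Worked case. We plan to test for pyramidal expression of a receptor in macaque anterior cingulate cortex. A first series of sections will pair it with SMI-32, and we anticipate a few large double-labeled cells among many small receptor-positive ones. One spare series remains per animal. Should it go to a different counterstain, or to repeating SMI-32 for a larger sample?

Here too, one marker names the cell, so any other bearer will be misnamed. SMI-32 stands where CD45 did, and its unexpected bearers are large multipolar neurons, probably interneurons. Whereas the tumor cells are wrongly excluded, these are wrongly included, and could account for all the apparent pyramidal expression. Repetition would merely collect more of them.

Choose a different counterstain, specifically an independent principal-cell marker such as neurogranin. Keep the receptor antibody and protocol constant, since weaker staining can hide overlap. In the first series, trace double-labeled dendrites and require a pyramidal soma with a dominant apical dendrite pointing toward the pia. Withhold even "putatively pyramidal" until shape and counterstain both support it.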